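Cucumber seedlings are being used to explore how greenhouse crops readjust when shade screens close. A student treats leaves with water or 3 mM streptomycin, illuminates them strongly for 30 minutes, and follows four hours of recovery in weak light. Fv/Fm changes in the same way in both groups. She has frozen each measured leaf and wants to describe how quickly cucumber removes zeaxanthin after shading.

**1. Can she treat the two groups as equivalent?**

No. Fv/Fm reports photosystem II efficiency, and streptomycin can slow zeaxanthin removal while leaving that reading unchanged. Although the epoxidase is a nuclear gene product, it appears to be affected indirectly, conceivably because photosystem II cannot be repaired. Including treated leaves could make cucumber seem slower than it is.

**2. What should she measure and compare?**

She should quantify zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by HPLC before illumination, at its end and throughout recovery. The de-epoxidation state is 100 × (Z + 0.5A)/(V + A + Z). The water curve answers her question. A shallower descent from the same maximum in treated leaves points to impaired epoxidation.

**3. What if the pigment curves also agree?**

Cucumber might not respond, since the supporting evidence is sparse and concerns other species. First, however, she needs enough precision to see a difference near ten percentage points. She should also establish that the drug got in, by showing that it blocks Fv/Fm recovery after severe light stress.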